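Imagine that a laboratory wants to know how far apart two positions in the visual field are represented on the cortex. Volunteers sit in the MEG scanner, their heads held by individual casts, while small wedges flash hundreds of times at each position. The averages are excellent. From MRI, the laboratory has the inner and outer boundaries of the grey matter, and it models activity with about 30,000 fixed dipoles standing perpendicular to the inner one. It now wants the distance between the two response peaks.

Before you measure that distance, remember that the inversion can compensate for a wrongly aimed dipole by choosing another location. Peaks may move by a centimetre or so, perhaps as much as the separation you are after.

So how do we aim better? Keep three rough angles in mind. Fifteen degrees is what good MEG can distinguish. Ten degrees is what you change by taking normals from the undecimated white surface or averaging over neighborhoods, so expect nothing from that effort. Twenty-five degrees is what you change by aiming each dipole at its partner on the pial surface. That is where the gain lies, plausibly because columns can lean as they cross the cortex.

To build these link vectors, keep identical vertices and triangles in both meshes. Subtract each white position from its pial position, scale to unit length, and recalculate the lead fields with sources still on the white surface.

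This advice rests on little data, so fit both models and look for a free energy gain above 3. Then measure your distance under the favored model.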